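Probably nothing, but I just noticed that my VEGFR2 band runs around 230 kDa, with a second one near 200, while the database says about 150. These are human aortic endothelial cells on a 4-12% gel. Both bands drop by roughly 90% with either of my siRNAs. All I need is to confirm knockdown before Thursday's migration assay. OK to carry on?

Yes, carry on. That is the normal VEGFR2 pattern. The database's 150 kDa is the polypeptide alone, the band near 200 is the partly glycosylated precursor, and the one at 230 is the mature receptor that reaches the cell surface. Losing both with two independent siRNAs confirms their identity, and 90% is a good knockdown.

For Thursday:

1. Keep the interval after transfection the same as for this blot, typically 48 to 72 hours.
2. Run both siRNAs separately alongside your non-targeting control, since agreement between them argues against an off-target effect.
3. Lyse a spare well on the day, so you can show knockdown in the cells you actually assayed.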